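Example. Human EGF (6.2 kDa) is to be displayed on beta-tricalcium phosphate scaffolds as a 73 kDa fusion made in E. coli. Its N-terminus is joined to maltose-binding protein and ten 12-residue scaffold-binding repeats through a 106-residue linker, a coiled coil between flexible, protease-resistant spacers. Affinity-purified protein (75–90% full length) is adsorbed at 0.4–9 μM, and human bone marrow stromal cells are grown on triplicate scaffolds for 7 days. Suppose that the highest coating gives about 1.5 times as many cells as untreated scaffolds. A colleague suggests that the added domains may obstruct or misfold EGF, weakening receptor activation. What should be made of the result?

Let's ask what ordinary EGF stimulation relies on. It uses a small, soluble protein with three correct disulfides and an exposed receptor-binding face. We have attached about ten times its mass and put it on a ceramic, so we should check which of those properties survive.

Access looks favourable. EGF's N-terminus tolerates extensions, and the natural protein starts life within a much larger membrane-bound precursor that can signal to neighbouring cells. What matters is how close the bulk sits, and our 106-residue linker, with flexible ends, gives the receptor room. Maltose-binding protein also folds independently and tends to keep its partners soluble.

Folding is less assured, because E. coli cytoplasm is poor at forming disulfides and being full length does not prove correct pairing. However, EGF is a compact domain that can oxidise and fold during handling. Some molecules may be inactive, but soluble EGF works at around nanomolar concentrations, and coating from micromolar solutions should put plenty beneath each cell. We would probably need to lose most of the activity to lose the response. More importantly, obstruction or misfolding would shrink an EGF effect, so neither explains why we have more cells.

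Could the other domains produce the gain instead? They would have to improve attachment or growth by half, yet they were chosen for solubility, spacing and mineral binding, and supply no evident growth signal. EGF, an established mitogen for these cells, is the likelier cause.

We should take the result at face value: the highest coating gives about 1.5 times as many cells at day 7, most plausibly through active tethered EGF. The colleague's concern does not undermine that. Only if we wanted to claim potency equal to native EGF would we need a matched dose response for receptor or ERK phosphorylation.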